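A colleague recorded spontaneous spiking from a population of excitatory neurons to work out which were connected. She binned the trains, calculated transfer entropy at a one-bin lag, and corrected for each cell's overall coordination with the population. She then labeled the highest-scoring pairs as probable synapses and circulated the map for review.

The map needs a sign check, which can matter more than background correction. Transfer entropy also rewards spikes that predict silence, so anticorrelated, largely unconnected pairs may crowd her list. She should plot score against lagged correlation, report the tail's negative share, and redo the correction and threshold using only positive pairs. If timing is precise and delays differ, she should first scan lags at about 1 ms and use the sign at each cross-correlation peak, since true synapses can appear negative elsewhere. This untested combination needs checking in simulations.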